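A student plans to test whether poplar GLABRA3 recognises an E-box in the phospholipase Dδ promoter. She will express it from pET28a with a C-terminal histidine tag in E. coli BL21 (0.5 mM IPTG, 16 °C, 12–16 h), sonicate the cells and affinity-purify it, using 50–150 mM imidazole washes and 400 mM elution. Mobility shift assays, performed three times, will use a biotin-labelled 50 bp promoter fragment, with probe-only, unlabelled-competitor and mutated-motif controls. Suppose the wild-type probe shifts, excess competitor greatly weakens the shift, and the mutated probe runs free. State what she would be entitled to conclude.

The protein comes from a single affinity step, and there is no tag-only or empty-vector lane, so it is worth asking whether the histidine tag or a co-purifying E. coli protein could cause the shift. The mutated probe largely answers this. Six histidines have no means of reading a DNA sequence, and any electrostatic sticking would affect both probes alike. The same is true of general bacterial DNA-binding proteins, since changing a few bases in a 50 bp fragment should hardly affect them. A contaminant would have to survive washes of up to 150 mM imidazole, remain abundant enough to shift the probe, and depend on precisely the motif that was mutated. That is far-fetched, whereas GLABRA3 is the enriched protein and belongs to the basic helix-loop-helix family, which characteristically recognises E-boxes.

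She is therefore entitled to conclude that recombinant poplar GLABRA3 binds directly and sequence-specifically to this phospholipase Dδ promoter fragment in vitro, and that binding requires the intact E-box. The shift, absent from the probe-only lane, shows that a complex forms. Competition shows that binding is saturable and directed at the DNA rather than the biotin label, and the free-running mutant probe identifies the site. No other plant protein is needed for the interaction.

This makes the gene a good candidate direct target. Occupancy in poplar cells and activation or repression of transcription are separate questions, for chromatin immunoprecipitation and reporter assays respectively.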